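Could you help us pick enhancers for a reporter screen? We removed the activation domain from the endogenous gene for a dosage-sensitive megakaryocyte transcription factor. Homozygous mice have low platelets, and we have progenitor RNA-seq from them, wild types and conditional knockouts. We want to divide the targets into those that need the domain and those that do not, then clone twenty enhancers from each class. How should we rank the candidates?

Hold off on cloning until you know how much protein the homozygotes make. Removing a regulatory domain can raise it two- to threefold. A plentiful but weakened factor may keep some targets near normal, which would put domain-dependent enhancers in your independent class. Low platelets do not rule that out.

1. Start breeding with a germline null now. Writing the deletion as Δ, mate Δ/+ to +/− for a quarter each of Δ/−, Δ/+, +/− and +/+. Continue intercrossing Δ/+ for Δ/Δ, and retain the conditional knockout as your complete-loss reference.

2. Run intracellular flow on progenitors at the same stage, with an antibody that binds outside the deletion. Convert geometric means to R = (mutant − null)/(wild type − null). Look up the factor's own transcript in your existing data too, since a rise in both suggests feedback.

3. Base the classification on the mutant whose R is closest to one, sequenced against +/+. At twofold overexpression or above, expect to need Δ/−. With only a small excess, a single copy may fall short, so also compare Δ/− with +/−. If protein is unchanged, your present data suffice.

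4. Count platelets and progenitors in both mutants. Compensation is supported if Δ/− has less protein and a worse defect while +/− is nearly normal. Any excess remaining in Δ/− could still conceal dependent targets.

5. Sort badly affected progenitors using markers the factor does not control, and compare global profiles to establish their stage. Knockouts may arrest earlier, exaggerating the full-loss effect. Set aside genes that change only there, because either stage or retained function could explain them.

6. Rank the remaining targets by their change in the chosen mutant as a fraction of the stage-matched knockout change, and draw candidates from both ends.

Support for this compensation comes from a single factor, so let your own staining decide.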